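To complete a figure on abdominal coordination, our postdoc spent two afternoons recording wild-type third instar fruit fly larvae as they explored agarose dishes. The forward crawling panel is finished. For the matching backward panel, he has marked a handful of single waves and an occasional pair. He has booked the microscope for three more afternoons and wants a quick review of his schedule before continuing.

Extra afternoons will mainly yield more singles and pairs, because spontaneous reversals are both rare and short. He should instead fasten a single dental floss filament around the thorax with an overhand knot and record with it still attached. The steady squeeze elicits about 3–10 backward waves per bout, with abdominal phasing much like that of the isolated nervous system. He will have to find the tension by trial, aiming for a visible indentation with the cuticle unbroken and peristalsis intact. The panel should use straight bouts, and its legend should mention the constriction.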